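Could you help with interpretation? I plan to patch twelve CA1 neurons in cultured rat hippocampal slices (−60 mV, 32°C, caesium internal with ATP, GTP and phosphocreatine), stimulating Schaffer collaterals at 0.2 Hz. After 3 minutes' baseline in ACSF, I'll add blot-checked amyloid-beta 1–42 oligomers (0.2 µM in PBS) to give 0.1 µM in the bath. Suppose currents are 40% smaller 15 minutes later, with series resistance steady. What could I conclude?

The obvious reading is that amyloid-beta oligomers depress Schaffer collateral transmission, and steady series resistance rules out deteriorating access. Rundown is possible, although your supplemented internal solution should limit it over 18 minutes.

The larger problem is the dilution. Going from 0.2 to 0.1 µM means that half the bath becomes PBS. Ordinary PBS lacks calcium, magnesium, glucose and bicarbonate, so all four are halved. Transmitter release depends steeply on calcium, and halving it could easily reduce currents by 40% or more, even with some compensation from lower magnesium. The extra phosphate may reduce free calcium further. Your blot confirms that oligomers are present, but says nothing about what caused the decline.

Use a stock that can be diluted at least a hundredfold into ACSF, or exchange the oligomers into ACSF, and interleave matched vehicle recordings of the same duration, which will also measure rundown. As planned, you could conclude only that the mixture reduces currents, and the PBS alone could explain the whole effect.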